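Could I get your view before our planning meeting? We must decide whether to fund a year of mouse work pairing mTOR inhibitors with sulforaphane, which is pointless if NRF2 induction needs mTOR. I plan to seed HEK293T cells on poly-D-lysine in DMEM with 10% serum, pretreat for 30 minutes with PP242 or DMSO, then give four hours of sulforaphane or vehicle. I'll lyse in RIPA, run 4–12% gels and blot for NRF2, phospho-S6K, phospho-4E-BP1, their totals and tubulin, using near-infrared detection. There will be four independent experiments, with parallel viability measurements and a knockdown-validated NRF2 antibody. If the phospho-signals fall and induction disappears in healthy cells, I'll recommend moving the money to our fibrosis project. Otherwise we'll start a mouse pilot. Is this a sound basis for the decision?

An NRF2 band reflects the balance between synthesis and destruction. Sulforaphane slows KEAP1-directed degradation, so the band grows only as new protein is made. I therefore wonder what, besides losing mTOR activity, could keep it faint after PP242.

Dying cells or a misidentified band could, but your viability measurements and validated antibody address those. Poly-D-lysine limits cell loss, RIPA should recover nuclear NRF2, and the vehicle arms reveal shifts in baseline. Reduced translation through 4E-BP1 could also blunt accumulation, with long-lived tubulin looking unchanged. However, that would be a real consequence of mTOR inhibition and could undermine the pairing just as a more specific mechanism would, so I do not count it as an artefact.

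The harder problem is attributing the effect to mTOR. PP242 competes with ATP and, at concentrations commonly used on cells, can also inhibit other kinases, including PKC family members, which can influence NRF2. Falling phospho-S6K and phospho-4E-BP1 show that mTOR was inhibited, but not that this caused the loss of induction. If NRF2 did not need mTOR at all and PP242 blocked it through another target, you could see precisely your stopping result: lower phospho-signals, healthy cells and no induction. Four experiments would simply reproduce it. The inference also might not extend to rapamycin-like drugs, which spare much of 4E-BP1 phosphorylation.

HEK293T cells are an imperfect guide to mouse tissues, but they are a reasonable first screen. If induction survives, the pilot will test that result further. A false stop is more costly, because nothing afterwards would correct it.

I would make one change before letting this decide the funding: add a structurally unrelated, more selective mTOR inhibitor, such as AZD8055, at a dose giving matching phospho-signal suppression. Move the money only if both compounds abolish induction, and otherwise start the pilot. I cannot say that an off-target effect is likely, but I am fairly sure PP242 alone leaves too much risk for cancelling a year's work.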